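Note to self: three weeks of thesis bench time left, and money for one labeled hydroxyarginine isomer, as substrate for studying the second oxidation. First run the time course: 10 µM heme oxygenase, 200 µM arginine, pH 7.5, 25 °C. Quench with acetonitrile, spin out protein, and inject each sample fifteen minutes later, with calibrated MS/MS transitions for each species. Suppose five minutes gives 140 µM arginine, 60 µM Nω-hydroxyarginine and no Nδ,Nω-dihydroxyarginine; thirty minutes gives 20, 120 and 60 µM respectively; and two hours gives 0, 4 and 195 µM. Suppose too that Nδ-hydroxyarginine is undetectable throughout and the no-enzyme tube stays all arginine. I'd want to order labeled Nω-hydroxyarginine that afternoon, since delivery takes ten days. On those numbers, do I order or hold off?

We need to know whether Nω-hydroxyarginine really feeds the second oxidation, because a compound that accumulates early could just be a side product. Here it rises to 120 µM and then falls to 4 µM while the dihydroxy product appears after a lag. The last interval is the telling one. Product rises by 135 µM, and the remaining arginine can supply only 20 µM of that, so the other 115 µM is accounted for by the 116 µM of Nω-hydroxyarginine that disappears.

Could we be missing Nδ-hydroxyarginine because it decays during the fifteen minutes before injection? Our totals are 200, 200 and 199 µM, leaving no room for a substantial lost pool. It could turn over too quickly to accumulate, so we can't exclude a minor parallel route, but that wouldn't explain away the consumption of the Nω isomer.

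We should also ask whether we've named the right isomer, since the two have the same mass. With parent masses alone that would be a real worry, but we have calibrated transitions for each species, and the totals hold steady while the composition changes greatly. Could the chemistry be happening without the enzyme, or in the vial? The no-enzyme tube rules out spontaneous oxidation of arginine, though it doesn't directly test the second step. Still, every sample gets the same workup, and the five-minute sample contains 60 µM intermediate with no dihydroxy product, which argues against conversion after quenching. Nearly quantitative hydroxylation at one particular nitrogen is also hard to attribute to stray oxidation.

None of these alternatives makes the Nδ isomer a better purchase, and delivery already takes ten of our twenty-one days. On those numbers we can be very confident in the choice, so we order labeled Nω-hydroxyarginine that afternoon.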